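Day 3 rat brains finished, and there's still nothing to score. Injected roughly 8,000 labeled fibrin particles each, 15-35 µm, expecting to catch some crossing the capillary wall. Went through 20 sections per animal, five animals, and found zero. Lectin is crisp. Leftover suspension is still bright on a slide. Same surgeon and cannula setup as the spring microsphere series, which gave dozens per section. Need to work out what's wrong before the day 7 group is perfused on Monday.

My best bet is that the fibrin lodged and was cleared before day 3. Rats can clear clots this small within a day, whereas the spring microspheres couldn't dissolve. Crisp lectin and a bright suspension don't tell me whether the particles survived in vivo.

The possibilities, likeliest first, are:

1. The particles were lysed or washed out. I'd need earlier harvests, and possibly tougher clots cross-linked with factor XIII and calcium.
2. They never left the line. The surgery is proven, but fibrin sticks and clumps more than beads do. I'd precoat the syringe and tubing with 1% BSA, resuspend just before injection, and count what comes out of the cannula tip.
3. Processing removed the label. This is less likely with a covalent dye, but I can run leftover particles through fixation, staining and mounting today, and change dye if they fade.

The quickest way to separate these is to inject two rats before Monday with fibrin plus about 2,000 similarly sized microspheres in another color. I'll kill one within 10 minutes and one at 24 h, checking some sections unstained. Fibrin in the first but only beads in the second means clearance, though it won't show whether the clots dissolved in the lumen or crossed the wall first. Beads alone in both points to fibrin lost in the line, provided the label passes its test. Fibrin that disappears only after staining means processing. Few or no beads means a failed injection, which I'd repeat.

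Meanwhile, I'll stain spare day 3 sections for fibrin(ogen), IgG and Iba1. Focal leakage or microglial clusters around open vessels would suggest emboli came and went, though clean tissue wouldn't exclude it.

Day 7 will probably be empty too. If clearance is confirmed, I'll still perfuse on Monday, but use those brains for injury markers and screen just one for particles first. Clearance speed may depend on the preparation, so I'll pilot harvests immediately after injection and at 1, 3, 6 and 24 h, adding laminin to outline the wall. If too little fibrin lasts long enough to cross it, I'll go back to microspheres, accepting that they only model insoluble emboli. Those need a week or more, since most are still in the lumen at day 3.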